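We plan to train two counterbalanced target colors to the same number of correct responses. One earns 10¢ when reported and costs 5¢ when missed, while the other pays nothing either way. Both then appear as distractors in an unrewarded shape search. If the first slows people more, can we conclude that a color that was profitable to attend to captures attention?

A charge for failure always makes me check what success is worth, because avoiding a fine probably reinforces a response much as payment does. That causes trouble when a color is meant to be costly to select but is costlier still to miss. Such an experiment needs its losses moved onto correct responses, with misses at zero.

Your color, however, is meant to be profitable, and it is. Reporting it beats missing it by 15¢, against zero for the comparison color, so the fine pushes in the direction you intend. Both colors also have the same number of successful selections. Keep the schedule, compare the two distractor conditions directly, and read reliable extra slowing as capture by a color that paid to attend to.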